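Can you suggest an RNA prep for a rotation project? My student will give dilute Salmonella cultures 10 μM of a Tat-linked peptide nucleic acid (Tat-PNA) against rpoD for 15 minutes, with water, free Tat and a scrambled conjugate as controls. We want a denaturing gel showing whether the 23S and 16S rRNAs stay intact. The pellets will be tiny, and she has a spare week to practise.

Most people would rehearse hot formamide extraction on untreated cells and trust the clean gel. But in Tat-PNA-treated Salmonella, that extraction shifts the 23S and 16S bands, even after column cleanup. Scrambled conjugate does the same, while water and free Tat give no warning.

Lysozyme followed by RLT buffer gives normal bands. Incubate RNAprotect-stabilized pellets for 5 minutes at room temperature in TE, pH 8.0, with 0.5 mg/ml lysozyme. Add 3.5 volumes of RLT, then ethanol to 60%, and purify on miRNeasy columns. Have her use this throughout, judging it on the lanes from both conjugates.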